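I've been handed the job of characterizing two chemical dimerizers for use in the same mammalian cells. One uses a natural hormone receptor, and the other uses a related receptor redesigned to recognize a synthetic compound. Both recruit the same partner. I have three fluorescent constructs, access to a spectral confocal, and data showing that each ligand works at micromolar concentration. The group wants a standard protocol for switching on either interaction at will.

What I lack is evidence that the redesign removed the old response. PYR^Mandi is the warning here: it is called ABA-insensitive, yet 5 µM ABA-AM makes it bind ABI weakly, even alongside PYL. Mandipropamid does not detectably activate PYL. I should therefore look hardest at the parent ligand acting on the engineered receptor, without trusting competition to protect me.

I'll coexpress everything, select cells with intensities within threefold, and test each ligand at high dose against both receptors. From raster correlation images I'll divide each pair's cross-correlation amplitude by the smaller autocorrelation amplitude, subtract the unlinked-fluorophore baseline, and normalize to tandem fusions, with both controls measured that day. Faint curves count when diffusion fits give meaningful parameters. Otherwise they score zero.

Then comes the decisive step, which is diluting any leaking ligand until unwanted binding is tolerable and intended binding still suffices. For ABA-AM I'd try 200 nM, expecting less than about 10% leak. The evidence is narrow and other receptors may not leak at all, so my protocol must rest on my own dose series.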